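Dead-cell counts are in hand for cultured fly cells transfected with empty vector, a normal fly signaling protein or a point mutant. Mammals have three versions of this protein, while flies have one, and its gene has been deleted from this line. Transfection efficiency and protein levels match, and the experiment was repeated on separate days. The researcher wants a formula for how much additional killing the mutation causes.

Most people would first correct for background death and then compare mutant with normal protein. We can derive that calculation by following how a cell survives.

Suppose a fraction b survives handling and transfection. If a construct kills a fraction k of the remainder, observed survival is S = b(1 − k). Empty vector supplies b, giving:

k = 1 − S/S(vector)

Subtracting the two constructs gives:

k(mutant) − k(normal) = [S(normal) − S(mutant)]/S(vector)

This is a fair measure provided the host does not inflate k(normal). That can happen when a resident paralog performs the same task and the added protein tips total activity into a harmful range. In mammalian cells, the other two versions would need measuring and, if abundant, the comparison would need repeating with and without their knockdown.

These fly cells have lost their only version, so no paralog remains to contribute. The first instinct is right. Apply the formula to each day's surviving fractions, then report the mean difference with a confidence interval, treating days as the replicates.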